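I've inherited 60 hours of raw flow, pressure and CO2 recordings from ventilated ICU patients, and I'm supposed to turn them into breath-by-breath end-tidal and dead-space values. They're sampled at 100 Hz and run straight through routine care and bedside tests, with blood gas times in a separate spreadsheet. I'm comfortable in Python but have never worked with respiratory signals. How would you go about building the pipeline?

I'd segment breaths from flow, align CO2 to them, and build one table with a row per breath, using NumPy, SciPy and pandas. First establish the units, flow sign and whether CO2 was mainstream or sidestream, then plot some raw stretches.

- Find breaths using flow zero crossings with hysteresis and a minimum volume of about 50 mL for adults. Low-pass a copy at around 10 Hz with sosfiltfilt for detection, and integrate each breath separately to avoid drift.
- Shift CO2 so its downstroke matches the start of inspiration. Sidestream can lag by seconds, and even 50 ms distorts dead space, so re-estimate the delay regularly.
- Take end-tidal CO2 as the median of roughly the last 50 ms of the expiratory plateau.
- Integrate PCO2 times expiratory flow and divide by expired volume to get mixed expired PCO2 (PECO2). Fowler's equal-area method on the CO2 versus volume curve gives airway dead space.
- Calculate the Enghoff dead-space fraction as (PaCO2 − PECO2)/PaCO2, using volume-weighted PECO2 from two to five stable minutes before each gas. It includes shunt effects and only holds near that gas. For every breath, use Bohr's version, replacing PaCO2 with the PCO2 at the middle of the alveolar plateau.
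- Flag suction, disconnections, coughs, sensor zeroing, absent plateaus and inspired versus expired volume mismatches above about 15%.

The bedside tests are the easiest trap. Breaths after holds or recruitment manoeuvres can look perfect yet carry unusually high CO2. After an inspiratory hold of around ten seconds, a long exhalation can reach or slightly exceed PaCO2, probably because alveolar gas mixes and approaches venous levels. The usual gap briefly disappears, so leave these breaths out of dead-space summaries rather than correcting them with a fixed dead-space model. Detect these events from prolonged zero flow or sustained pressure, and flag the next minute or two, allowing 10 to 20 minutes after setting changes before pairing gases. Also check whether spreadsheet times mean sampling or analysis, and whether the clocks agree.

Before running everything, hand-check about 200 breaths across patients. Expect airway dead space around 100 to 200 mL and Enghoff fractions of 0.3 to 0.6, sometimes higher in ARDS. If sidestream smearing is severe, report end-tidal values and treat dead space as approximate.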